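Profiling chromatin RNA along an intron is meant to distinguish changes in transcription from changes in splicing. Yet faster splicing can leave the treated-to-control profile flat, probably because the sample holds both growing transcripts and discarded introns, whose gradients run in opposite directions.

Dividing receptor phosphorylation by total receptor is meant to measure activation. In muscle cells missing a matrix protein, fewer receptors reach the surface but activation per surface receptor rises, so the ratio barely moves. Each method treats a mixture as one thing.

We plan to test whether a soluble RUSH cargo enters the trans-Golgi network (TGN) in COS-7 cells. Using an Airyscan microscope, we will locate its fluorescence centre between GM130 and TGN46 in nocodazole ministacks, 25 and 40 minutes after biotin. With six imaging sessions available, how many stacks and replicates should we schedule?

Sample size matters only once we know what the centre represents. If it blends separate populations, replication merely sharpens a misleading value. Cargo at the cis face, like the discarded introns, would counteract the signal of interest. A 30:70 split between cis (0) and TGN (1) gives 0.7 however many stacks are measured, inviting a confident claim of bypass.

An early trans-Golgi plateau can mask TGN accumulation in HeLa cells. Laboratories disagree on this, and COS-7 cells need their own check. Spend the sessions on independent chases lasting at least 60 minutes, ending when the ER is empty but the Golgi still visible. Reserve plateau-time samples for immunogold electron microscopy, scoring more than 15 stacks for separate cis and TGN peaks. Allow further dishes for a reporter cleavable by furin, a protease concentrated in the TGN, and blot lysate and medium to learn whether the secreted molecules have been cut.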